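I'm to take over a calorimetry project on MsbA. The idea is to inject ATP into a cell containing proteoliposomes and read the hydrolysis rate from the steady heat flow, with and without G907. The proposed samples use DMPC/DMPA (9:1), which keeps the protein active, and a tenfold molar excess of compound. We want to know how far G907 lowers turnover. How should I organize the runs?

I should run a G907 dose series in both DMPC/DMPA and native-like POPE/POPG (4:1) before committing to either. The calorimeter is still reporting ATP hydrolysis, and the dose needed to slow that depends on the lipids. Ten equivalents have an effect in POPE/POPG, while a substantial drop in DMPC/DMPA takes around 300. The proposed pair of runs could make a working inhibitor look useless.

First, I'll make both kinds of proteoliposome from the same protein, with equal lipid-to-protein ratios.

Next, I'll preincubate aliquots with 0, 10, 100 and 300 molar equivalents, all for the same time and at one temperature. Solvent content must match across samples and between cell and syringe, since a mismatch produces heat of its own.

Then I'll inject ATP, subtract the signal from protein-free vesicles and divide each heat flow by that of the zero-dose sample in the same lipids. Whether 300 equivalents stay dispersed and leave the bilayer intact is an open question, so I'll test both before trusting that point.

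Finally, I'll compare the curves. Two flat curves send me back to the compound and the assay. Two that fall at a low dose let me keep the proposed lipids. A much earlier fall in POPE/POPG means changing lipids.

Why would the same protein need so much more compound in one membrane? G907's pocket is reached from within the bilayer, and going by NMR of membranes without protein, the compound enters DMPC/DMPA less readily. That may be the cause, although those lipids might also restrict the pocket or weaken binding. The dose series gives me a usable concentration in any of these cases.

I'll spend the first instrument session on the eight conditions and plan the remaining runs in POPE/POPG, provided it responds at the lower dose.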